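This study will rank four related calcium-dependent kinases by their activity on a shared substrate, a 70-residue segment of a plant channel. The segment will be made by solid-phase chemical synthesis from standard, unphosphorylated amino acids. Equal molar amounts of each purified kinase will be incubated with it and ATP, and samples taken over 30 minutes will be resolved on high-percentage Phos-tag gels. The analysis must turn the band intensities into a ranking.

Use the synthetic segment as supplied, and count its phosphate-shifted bands as reaction product. Extra preparation becomes necessary when a substrate brings phosphate into the assay, as a protein purified from E. coli can do even without a kinase domain. Such a protein is checked with alkaline phosphatase and treated if a slow band responds. This segment is assembled chemically from unphosphorylated building blocks and never passes through a cell, so it has no starting phosphate to remove.

For each lane, we will subtract local gel background and calculate the shifted fraction as slow signal divided by slow plus fast signal. The routine time-zero and no-kinase lanes will mark the position of the unmodified segment. We will plot the shifted fraction against time, fit the early linear portion, and multiply the slope by the substrate concentration to obtain a rate. Dividing by kinase concentration will put the four enzymes on the same scale.

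We will rank the kinases by those rates across replicate reactions, with no phosphatase pretreatment of the substrate.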